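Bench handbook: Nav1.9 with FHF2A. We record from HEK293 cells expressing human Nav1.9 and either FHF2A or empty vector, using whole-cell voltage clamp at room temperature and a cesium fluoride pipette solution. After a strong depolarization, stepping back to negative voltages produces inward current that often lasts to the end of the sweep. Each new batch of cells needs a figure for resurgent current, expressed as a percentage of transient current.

Repolarized Nav1.9 carries three currents that differ in timing. The tail is almost instantaneous. FHF-mediated resurgent current peaks at about 2 ms and then decays. A third current builds over tens of milliseconds, persists, and needs no FHF. Only the early hump counts as resurgent.

1. Hold at −120 mV, step to +30 mV for 20 ms, and return for 100 ms to voltages from +10 to −100 mV in 5 mV steps. This covers the region near −85 mV where resurgence is largest.
2. Record empty-vector cells identically and overlay the normalized traces. Controls have the tail and slow current, so the extra hump locates the FHF2A effect.
3. Fix one window for all cells, opening after control tails have largely decayed and closing before the slow current develops. This matters most, because a whole-sweep maximum can find resurgence even in controls. A 4 ms start is workable but misses about a fifth of the peak at −70 mV, so open earlier if the tails allow.
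4. Calculate 100 × (largest leak-subtracted inward current in the window)/(peak transient current near −30 mV). Do not subtract the end-of-sweep current. It mostly develops after the hump, so you would remove current that was not yet flowing.
5. Lengthen the return step to 1 s to confirm that the hump decays while the slow current stays.
6. Report the final current separately, plotted against voltage. Compare its shape with activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. Use each group's own curves, since A-type FHFs can shift availability by about +10 mV. A match suggests window current, although that mechanism remains an inference.

For a positive control, put 1 mM A-type FHF N-terminal peptide in the pipette. The Navβ4 peptide at 200 µM does not work on wild-type Nav1.9. Recheck the timing if you change the temperature or solutions.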